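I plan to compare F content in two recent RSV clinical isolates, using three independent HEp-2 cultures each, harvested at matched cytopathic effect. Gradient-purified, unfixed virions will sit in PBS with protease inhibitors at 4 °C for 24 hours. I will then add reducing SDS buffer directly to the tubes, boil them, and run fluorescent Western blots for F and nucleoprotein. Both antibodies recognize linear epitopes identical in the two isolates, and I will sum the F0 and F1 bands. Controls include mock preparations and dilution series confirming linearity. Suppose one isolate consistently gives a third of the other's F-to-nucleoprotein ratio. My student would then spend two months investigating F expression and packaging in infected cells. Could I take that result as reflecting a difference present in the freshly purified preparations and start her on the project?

A day in PBS is long enough for RSV to lose infectivity and for some prefusion F to flip into the postfusion form, and your isolates could well differ in how fast that happens. That would matter with a conformation-specific antibody. But refolding removes no protein, and you are detecting identical linear epitopes after denaturation. Postfusion trimers are very stable, yet boiling in reducing SDS should dissociate them, so both forms ought to count equally.

Could one isolate lose F from the sample overnight? Particles may break up, shed membrane, clump or stick to the plastic. If you pelleted them again or moved them to fresh tubes, you might leave F behind while keeping nucleoprotein. However, you add the buffer directly to the storage tubes, so shed material is still there, and hot SDS should recover nearly all of what has clumped or stuck.

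Cleavage of F0 to F1 leaves your sum unchanged. To produce your result by degradation, a protease would have to destroy at least two thirds of one isolate's F while largely sparing its nucleoprotein and the other isolate's F. In purified material, at 4 °C, with inhibitors, and across three independent cultures, that is very unlikely. Your dilution series and mocks also make saturation and cross-reacting host bands poor explanations, and a consistent threefold gap is well beyond ordinary blot scatter.

The ratio does describe the whole preparation, so it need not mean fewer F spikes on each virion. More nucleoprotein per particle, or different amounts of copurifying nucleocapsids or vesicles, could contribute, although the gradient and matched cytopathic effect limit the contamination. Those would still be differences present when purification ended, and studying expression and packaging is a sensible way to find their source.

So yes, if you get that result, I would be quite confident that the difference was there in the fresh preparations, though its mechanism remains open. Run the comparison as you have planned it, and if the gap holds across the cultures, start her on the project.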